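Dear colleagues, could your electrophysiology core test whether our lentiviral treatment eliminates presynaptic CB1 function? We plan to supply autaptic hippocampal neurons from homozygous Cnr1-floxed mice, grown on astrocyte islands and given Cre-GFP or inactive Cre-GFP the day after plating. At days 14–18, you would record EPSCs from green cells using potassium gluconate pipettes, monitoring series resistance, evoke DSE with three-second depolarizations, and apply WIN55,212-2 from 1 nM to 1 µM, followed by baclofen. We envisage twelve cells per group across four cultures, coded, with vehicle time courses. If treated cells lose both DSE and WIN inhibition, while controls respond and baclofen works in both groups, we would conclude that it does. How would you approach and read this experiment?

I start by asking whether this preparation can show the responses you hope to abolish. DSE in slices relies on a postsynaptic cell making endocannabinoid and a nearby terminal sensing it. An excitatory autaptic neuron supplies both, so the mechanism carries over, and the recorded green cell is also the source of the terminals being tested. Untransduced neighbours therefore should not dilute the effect on single-neuron islands. Some neurons may show little DSE, but you already require the controls to respond.

Could the recording conditions remove DSE artificially? Potassium gluconate supports the escaping action potential needed for autaptic transmission, and three seconds of depolarization should admit ample calcium. Dialysis or rundown would also affect controls, and the vehicle time courses and series resistance monitoring address drift. Loss of DSE alone could reflect failed endocannabinoid synthesis, but WIN bypasses that step.

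I also wonder about receptor made before recombination. Roughly two weeks should allow substantial turnover, and any functional remainder would appear as persisting inhibition, so it would not create a false success. WIN can act directly on calcium channels at micromolar concentrations, but your lower doses would distinguish a small effect at the top dose from surviving CB1. It also washes out poorly, which your order accommodates by testing DSE first, and baclofen can be measured against the preceding plateau.

The astrocytes might be transduced too, but losing astrocytic CB1 would not readily explain complete loss of both responses if terminal receptors remained functional. Inactive Cre controls for viral exposure, while preserved baclofen inhibition argues against general damage to presynaptic Gi/o signalling.

I would run the experiment as planned. If treated cells lose DSE and WIN inhibition while your controls behave as specified, I would be confident that the treatment eliminates detectable presynaptic CB1 function in transduced excitatory neurons at this age, with little risk of a misleading result.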